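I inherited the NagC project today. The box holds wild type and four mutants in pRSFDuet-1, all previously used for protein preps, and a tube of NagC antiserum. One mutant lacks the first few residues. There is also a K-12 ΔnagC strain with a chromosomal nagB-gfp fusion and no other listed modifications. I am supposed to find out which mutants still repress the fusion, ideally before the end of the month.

My first instinct is to reclone, since no DE3 means no T7 polymerase. But that does not mean the IPTG response will be flat. A high-copy T7lac plasmid can make adjustable, above-native amounts of a regulator in such a host, and I need very little NagC. I can't count on that for this protein, as the precedent is limited, but a blot is cheaper than five clonings.

I'll transform what I have and grow cultures at 0, 3, 5, 10, 15, 100 and 1000 µM IPTG. I'll sample at OD600 0.6 and quantify NagC against total protein, with a nagC-positive strain for reference. Each mutant then gets whichever dose matches the wild-type construct. The shortened one could vanish entirely, in which case bright cells would say nothing about its function. I'll compare only proteins of similar abundance.

For fluorescence, I need empty vector at each dose, because zero IPTG may still mean some NagC.

If I see no band or no induction, I'll switch to a host promoter. Needing a real off state, or native amounts at most, would send me to a tightly controlled low-copy or chromosomal copy.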